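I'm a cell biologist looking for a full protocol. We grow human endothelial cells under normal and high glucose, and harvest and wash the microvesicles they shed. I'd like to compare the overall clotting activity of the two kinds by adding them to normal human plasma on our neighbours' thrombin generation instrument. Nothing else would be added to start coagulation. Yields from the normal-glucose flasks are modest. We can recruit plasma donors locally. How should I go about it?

The step that matters most is blocking tissue factor pathway inhibitor (TFPI) in the plasma. If you simply mix vesicles with plasma, TFPI can hold a modest preparation to a late, variable curve that never comes back down. Its area, the endogenous thrombin potential, cannot be computed, and its peak is too high because the alpha-2-macroglobulin correction cannot be made.

1. Bleed donors into citrate tubes with low contact activation, such as Sarstedt Monovette 0.106 M, and discard the first tube. This guards against thrombin appearing without vesicles. Test any alternative, even a plastic one.
2. Centrifuge at 2,000 g for 15 minutes at room temperature. Pool the plasma, centrifuge again and store aliquots at −80°C.
3. Thaw on the day and incubate with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Titrate from 100 µg/mL using normal-glucose vesicles and blanks.
4. In duplicate, mix 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Replace vesicles with buffer for blanks, and put identically treated plasma in the calibrator wells.
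5. Leave out corn trypsin inhibitor, which suppresses the vesicles' contact-pathway signal, and added phospholipid, which masks differences between preparations.
6. Warm for 10 minutes, dispense calcium and fluorogenic substrate, and record for 90 minutes.
7. Accept the plasma batch only if treated blanks stay flat and your weakest vesicles give complete curves. Aim for duplicate peaks with a coefficient of variation below roughly 10%, then compare conditions by peak.
8. To probe tissue factor dependence, preincubate vesicles with a tissue factor-blocking antibody and look for a longer lag, alongside a known positive control.

Support for this approach is slim and comes from blood-derived vesicles, so do not skip step 7. Because you have removed a natural brake, the results cannot tell you how glucose affects TFPI regulation.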